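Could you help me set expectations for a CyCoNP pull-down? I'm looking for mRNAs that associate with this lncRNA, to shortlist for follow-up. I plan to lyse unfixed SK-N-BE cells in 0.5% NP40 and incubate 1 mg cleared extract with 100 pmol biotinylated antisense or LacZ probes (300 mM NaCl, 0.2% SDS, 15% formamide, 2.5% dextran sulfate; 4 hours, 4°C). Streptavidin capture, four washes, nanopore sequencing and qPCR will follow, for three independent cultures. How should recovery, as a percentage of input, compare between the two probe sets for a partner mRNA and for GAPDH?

A partner mRNA should show clearly higher recovery with the antisense probes than with LacZ, while GAPDH stays near background with both. Expect the partner's percentage to fall below that of CyCoNP itself, since only some copies will be bound.

Without crosslinking, the complexes could come apart during capture. However, 300 mM salt at 4°C favours RNA pairing, and 15% formamide lowers melting temperatures by only roughly 10°C. The SDS may cost you some protein-bridged partners, but stable duplexes should survive.

The expected pattern therefore holds for stably associated mRNAs. Shortlist those enriched over LacZ in all three cultures, alongside good CyCoNP recovery and flat GAPDH.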